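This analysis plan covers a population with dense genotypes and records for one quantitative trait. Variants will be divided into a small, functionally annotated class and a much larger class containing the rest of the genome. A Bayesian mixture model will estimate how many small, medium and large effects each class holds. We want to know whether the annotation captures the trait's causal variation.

Outside counts alone cannot answer this, because linked, non-causal variants can absorb annotated effects. With several thousand causal variants, such leakage may produce hundreds or thousands of mostly tiny effects.

We will therefore simulate phenotypes on our own genotypes and annotation, matching heritability and sample size. Causal variants will first lie entirely inside, with increasing fractions then moved outside. We will refit replicates and report every scenario that reproduces our counts by class and effect size. If the all-inside scenario does, the counts establish neither missed signal nor complete capture.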